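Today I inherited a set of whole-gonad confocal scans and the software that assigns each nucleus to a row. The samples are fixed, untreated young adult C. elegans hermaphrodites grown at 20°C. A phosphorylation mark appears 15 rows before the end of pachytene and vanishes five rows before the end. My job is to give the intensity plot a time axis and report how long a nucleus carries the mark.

The usual conversion makes every row one hour, which compresses late events because nuclei slow during prophase. I will instead give each row a duration of 1/rate and accumulate those durations. The rates are about 1.2 rows per hour early, 0.79 from 20 to 12 rows before pachytene ends, and 0.57 thereafter. The mark therefore lasts 3/0.79 + 7/0.57, roughly 16 hours rather than ten. Since the evidence for these rates is limited, I should confirm them by photoconverting Dendra2-H2B nuclei in each region of live, age-matched worms and timing their advance.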